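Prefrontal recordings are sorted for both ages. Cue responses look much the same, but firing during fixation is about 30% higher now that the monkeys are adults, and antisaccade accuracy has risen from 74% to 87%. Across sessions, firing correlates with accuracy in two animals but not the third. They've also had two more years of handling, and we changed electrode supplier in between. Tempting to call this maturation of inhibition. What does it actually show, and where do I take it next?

It shows that fixation firing and accuracy both rose, with a link in two animals. Maturing preparatory control is plausible, but age is confounded with experience and electrodes.

Check the electrodes first, since they can bias which neurons you sample. Similar cue responses are reassuring, but compare units matched for location, isolation and spike width, and ideally alternate both electrode types now.

Accuracy mixes reflexive capture, rule lapses and response timing, so plot it against cue-to-saccade time at each age, keeping fast responses. Earlier recovery from the dip near 100 ms suggests better resistance to capture, and a higher plateau suggests fewer lapses. Timing varies between tasks, so check your trials cover both. Sampling the dip usually needs fixation offset before the cue.

Next, ask within each animal and session whether firing is lower before errors, and remove time trends from the session correlations. The third monkey may simply vary too little in accuracy. A larger rise before antisaccades than prosaccades, with the rule known beforehand, would support inhibition.

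Separating age from practice needs animals first trained as adults. Until then, report increased fixation activity accompanying improved performance.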